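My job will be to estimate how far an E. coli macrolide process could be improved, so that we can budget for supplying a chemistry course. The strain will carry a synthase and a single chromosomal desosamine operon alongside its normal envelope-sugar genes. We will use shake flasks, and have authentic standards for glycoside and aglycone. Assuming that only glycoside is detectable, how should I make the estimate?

Unequal detector responses would ordinarily bother me, but with both standards I can work in true molar amounts. More interesting is that the product and the cell's own housekeeping are paid for out of one account. When a supply is fixed, performance in company can be well below performance alone. I remember that tethering several enzymes to yeast fat droplets can give less product than tethering just the best, probably because room runs out.

For me the scarce item would be TDP-4-keto-6-deoxy-D-glucose, divided between envelope sugars and desosamine. I would have expected a shortage to leave unused aglycone, but in this system the sugar genes can drag down polyketide output as a whole. That remains unexplained. An estimate based on percentage conversion would allow nothing for sugar engineering, and could be much too pessimistic.

A fully glycosylated product can still increase over tenfold when competing sugar pathways go. I will grow matched strains with and without the operon in triplicate, verify extraction recovery, and calculate R as molar glycoside plus aglycone divided by the control's aglycone. I will report 1/R as rough headroom, making clear that it is no forecast. If R is far below one, I will inactivate rmlC, wecDE and vioAB, retain rmlA and rmlB, and base the budget on that strain's measured titre.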